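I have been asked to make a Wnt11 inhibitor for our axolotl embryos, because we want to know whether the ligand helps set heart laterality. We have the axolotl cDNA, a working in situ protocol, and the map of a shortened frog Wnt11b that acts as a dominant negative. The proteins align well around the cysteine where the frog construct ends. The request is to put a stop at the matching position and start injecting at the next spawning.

If that single construct did nothing, I couldn't tell a dispensable ligand from a poor inhibitor. Alignment won't settle this, because orthologs can prefer different endpoints. Stopping 12 residues earlier, which loses the cysteine, strengthens the human WNT11 inhibitor but weakens the frog one. That is only one pair, so I need to test axolotl directly.

I'll clone the aligned stop, one about 12 residues earlier, and another neighbor together, with no added terminal residues. Siblings will get equal mRNA doses, with full-length ligand and the frog inhibitor as references.

Then I need two measurements. I'll blot for a shared epitope, divide each band by its loading control, and compare with full length, since a scarce protein may inhibit poorly. I'll also score pitx2 as left, right, bilateral or absent after dorsal injection. In frogs, inhibition increases absent expression, while excess ligand mainly makes it bilateral. My references should show whether that distinction holds in axolotl. I'll keep the construct that accumulates well and most clearly shifts embryos toward inhibition.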